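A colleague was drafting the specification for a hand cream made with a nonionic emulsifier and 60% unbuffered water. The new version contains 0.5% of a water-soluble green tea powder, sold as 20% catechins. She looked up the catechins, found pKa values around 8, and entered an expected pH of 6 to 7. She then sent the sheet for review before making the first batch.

The entry could be too high by two units or more, because it accounts for only a fifth of the powder. The remainder may contain acid put there to preserve the catechins, and this cream has almost nothing to neutralise it. At roughly 8 g of powder per litre of water, a pH in the low fours is plausible. That figure is borrowed from a single food-grade extract, and hers may differ. She should measure her own lot at that strength in the production water, then verify the finished cream before setting limits.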